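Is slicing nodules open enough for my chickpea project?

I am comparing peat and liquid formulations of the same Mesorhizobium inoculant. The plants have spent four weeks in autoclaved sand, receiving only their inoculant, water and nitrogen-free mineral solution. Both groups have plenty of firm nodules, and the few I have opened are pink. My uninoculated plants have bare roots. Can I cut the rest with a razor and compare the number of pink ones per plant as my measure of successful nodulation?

Counting pink interiors is the standard approach, and its weakness is that colour is an indirect sign of infection. That matters when chickpeas are given a cytokinin such as benzylaminopurine. They can then make pseudonodules that become pink after three or four weeks despite having no rhizobia, so infection has to be read from cells in stained sections.

Your plants received just inoculant, water and minerals. With no cytokinin applied, that source of false positives is absent, and your bare control roots are consistent with the inoculant having caused the nodules. Go ahead with the razor.

Wash each root system, count its nodules and halve them while fresh. Record pink or red interiors separately from white, green or decayed ones, using the same lighting throughout and ideally with the formulation labels hidden. Compare pink nodules per plant between formulations, treating the pot as the replicate if plants share pots. Report total counts as well, and avoid presenting either number as a rate of nitrogen fixation.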